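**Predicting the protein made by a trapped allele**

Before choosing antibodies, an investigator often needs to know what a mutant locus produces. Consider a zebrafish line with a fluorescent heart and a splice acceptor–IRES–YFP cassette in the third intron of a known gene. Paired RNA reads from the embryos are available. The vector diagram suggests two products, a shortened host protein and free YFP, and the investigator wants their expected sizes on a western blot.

Protein sizes must be calculated from the observed transcript. Splicing to a cryptic acceptor just before YFP can delete the IRES and yield one fluorescent fusion protein, so a bright heart does not validate the diagram. How often vectors do this is unknown. Search both read orientations for the start of the YFP coding sequence, requiring mates that match YFP. Trace upstream to where cassette gives way to host, and check for a cassette AG and a host donor. Rebuild the message across that junction, then translate its open reading frames.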